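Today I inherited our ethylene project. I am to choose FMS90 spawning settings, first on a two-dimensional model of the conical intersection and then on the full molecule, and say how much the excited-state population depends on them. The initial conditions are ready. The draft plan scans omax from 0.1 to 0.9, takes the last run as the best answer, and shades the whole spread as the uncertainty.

Before submitting anything, I need to think about what omax controls. The child has to satisfy |S(parent, child)| > omax where it is spawned, and |S(child, existing)| < omax after propagating back to the start of spawning mode. The run at 0.9 therefore has the harshest parent test, and the run at 0.1 has the harshest duplicate test. Both may decay too slowly while conserving norm and energy perfectly well. Shading that spread would present probable artifacts as uncertainty.

I will report 0.5 and compare it with 0.4 and 0.6 from the same starting points. If they differ, I will tally accepted spawns and the reason for each rejection, then split the two criteria in the source if necessary.

The larger risk is csthresh, which really does converge downward. I will set it where the coupling peaks begin in low-threshold pilots, keep poptospawn at 0.01, and leave the standard widths alone.

Agreement among my own runs will show only stability. The model is small enough for exact wavepacket propagation, so I will check accuracy there.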